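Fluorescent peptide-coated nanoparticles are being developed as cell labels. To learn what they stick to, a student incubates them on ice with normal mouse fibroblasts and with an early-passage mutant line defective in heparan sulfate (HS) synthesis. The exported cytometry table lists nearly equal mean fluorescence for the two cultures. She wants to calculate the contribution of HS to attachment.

Subtracting these means and reporting no contribution could miss strong HS dependence, because it assumes that every mutant cell lacks HS.

Let B be the signal from a cell without HS, and G the extra signal that HS provides. The parent mean is P = B + G. If a fraction f of the mutant culture binds like the parent, its mean is

M = f(B + G) + (1 − f)B = B + fG.

Therefore P − M = (1 − f)G. A difference near zero can mean either that G is small or that f approaches one. Replication cannot separate these possibilities. Neither can passage number, since positive cells can take over in weeks.

She must measure f independently when she measures binding. She should stain both cultures with anti-HS antibody 10E4, gate live cells, and count those above a secondary-only control. If the mutant is mixed, dividing by (1 − f) magnifies noise, so she should seed 0.5–1 cell per well, screen single colonies, and repeat with negative and positive clones. Only with f near zero and a positive comparator does equal, above-background binding support HS independence.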